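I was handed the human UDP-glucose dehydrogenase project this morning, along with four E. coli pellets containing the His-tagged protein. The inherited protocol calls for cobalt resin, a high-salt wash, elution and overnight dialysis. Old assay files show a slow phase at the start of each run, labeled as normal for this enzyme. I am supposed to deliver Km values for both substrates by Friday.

That slow phase probably comes from UDP-4-keto-xylose, an inhibitor picked up in E. coli. Salt and dialysis won't remove it, and it would inflate both my Km values. Before eluting, I'll wash with glycerol-free 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, until the 260 nm peak passes. After dialysis, I'll boil a concentrated aliquot for one minute, cool it and spin it. The supernatant should show almost no A262, and unboiled enzyme should start without a lag. If nucleotide remains, I'll wash longer before measuring anything.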